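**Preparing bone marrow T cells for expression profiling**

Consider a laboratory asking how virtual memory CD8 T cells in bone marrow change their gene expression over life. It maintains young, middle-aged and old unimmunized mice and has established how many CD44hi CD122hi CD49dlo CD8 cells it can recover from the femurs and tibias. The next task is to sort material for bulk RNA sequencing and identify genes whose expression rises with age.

A bulk library averages over everything in the collection tube, so the decisive step comes at the sorter. The conventional gate admits Ly49+ regulatory T cells along with virtual memory cells. These regulatory cells peak in midlife and increase their expression of NK receptor genes, including *Klrk1*, as they age. Either change can be mistaken for gene regulation within virtual memory cells.

Reserve a channel for anti-Ly49C/F/I/H (14B11), adding Ly49A and Ly49G2 antibodies for tighter exclusion. Position the boundary with naive CD8 cells and NK cells as negative and positive references. Sort the two sides into different tubes for every animal, record their proportions, and prepare separate libraries. Only the Ly49− libraries should support claims about virtual memory cells.

This practice rests on C57BL/6 spleen, and agreement between laboratories is incomplete. Validate it in marrow before sequencing by fixing a portion of each fraction and staining for Helios, which should be much more common among Ly49+ cells. Even then, regard that fraction as enriched for regulatory cells rather than pure.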